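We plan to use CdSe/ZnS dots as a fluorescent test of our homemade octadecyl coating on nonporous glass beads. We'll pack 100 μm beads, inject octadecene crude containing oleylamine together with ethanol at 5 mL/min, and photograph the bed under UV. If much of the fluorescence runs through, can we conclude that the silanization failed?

No. Your test treats retention as direct sticking between particle and surface, when a third material connects them. Wherever a surface holds particles by holding the liquid around them, a solvent that removes some of that liquid makes even a good surface look bad.

Hydrophobic beads hold octadecene, and octadecene holds the dots. In ethanol the beads keep less oil, and the dots form agglomerates that won't attach by themselves. You could end up discarding well-coated beads.

Test them under methanol, which doesn't mix with the oil and lets it wet the coating. Condition with methanol, inject the crude along with methanol, and begin at 2 mL of crude per 24 mL column so that overloading is less likely to confuse matters. Good beads should show a retained fluorescent band, but oleylamine can make the oil wet bare glass too, so confirm the coating by checking that neat octadecene under methanol wets your beads and not untreated ones. If you also want the dots cleaned, measure the volume that elutes 99.5% of a dye pulse, wash with twice that of methanol, and only afterwards with half that measured volume of ethanol.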